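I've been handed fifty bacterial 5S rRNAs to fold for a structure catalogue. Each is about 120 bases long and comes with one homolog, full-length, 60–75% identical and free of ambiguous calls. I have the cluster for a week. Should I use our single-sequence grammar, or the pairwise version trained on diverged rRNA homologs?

The obvious objection to pairwise folding is computing cost, but fifty RNAs this short should fit easily into a week.

More relevant is that I'd be applying a learned rule to a fresh batch, and such rules mislead when the batch lacks something the calibration relied on. A gene delivery dose set on ordinary cells, for example, badly overpredicts entry into cells missing the vector's better receptor.

For this grammar, the thing that can go missing is divergence. Given identical sequences, it can call surplus pairs, apparently mistaking conserved loops for stems, so precision falls with no gain in sensitivity.

My partners, however, differ at a quarter or more of their positions. They sit inside the 55–80% identity range where pairwise folding improves both measures for 5S rRNA. I'll run the pairwise grammar with the supplied homologs and catalogue each target's structure.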